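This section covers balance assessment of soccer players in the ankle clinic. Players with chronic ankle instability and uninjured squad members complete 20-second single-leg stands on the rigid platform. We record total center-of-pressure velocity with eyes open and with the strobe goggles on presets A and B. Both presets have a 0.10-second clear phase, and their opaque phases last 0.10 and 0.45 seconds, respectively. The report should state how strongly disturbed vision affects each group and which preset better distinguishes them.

1. Treat the presets as separate conditions, without ranking them. Occlusion is opaque time divided by cycle time, and frequency is the reciprocal of cycle time. A gives 50% at 5 Hz and B gives 82% at 1.8 Hz, so B blocks more but flickers less often.

2. Always include A. Uninjured players should sway about equally on both, while unstable ankles may fare worse on A. Using B alone could hide the group difference. This reversal is weakly supported, so verify it in our records.

3. Alternate the starting preset within each group, because practice flatters whichever comes second.

4. Express velocity as 100 × (preset − eyes open) / eyes open. Run a two-sided test of the group-by-preset interaction before averaging presets, because averaging can dilute a difference confined to one.

5. Log every restart, because struggling players accumulate extra practice and fatigue.

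6. Review each group's raw velocities by preset and order before describing either preset as harder, since lens timing alone cannot establish difficulty.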